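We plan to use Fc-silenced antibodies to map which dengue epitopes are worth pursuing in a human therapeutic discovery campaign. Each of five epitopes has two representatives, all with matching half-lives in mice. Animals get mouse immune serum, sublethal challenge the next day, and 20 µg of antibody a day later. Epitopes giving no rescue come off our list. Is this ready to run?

Unequal exposure would be most reviewers' objection, but the matched half-lives answer it.

I would look instead at drawing a general conclusion from one competitive background. How well a binder performs in a crowd can depend on who else is binding. Your crowd is a mouse repertoire, while the campaign concerns human ones, so you could write off a whole epitope that would serve in people.

Antibodies that fail against mouse serum can protect against human serum, probably because the competition differs. Support is limited, but enough to change this plan.

Add separate arms for at least two convalescent donors whose primary infection was with another serotype. Pilot each dose, and include nonbinding, known protective and nonimmune-serum controls. Also measure how well each antibody suppresses those same sera's enhancement on K562 cells, which is a better guide between epitopes than neutralization or avidity. Remove an epitope only if its representatives also fail in the mice given human serum.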